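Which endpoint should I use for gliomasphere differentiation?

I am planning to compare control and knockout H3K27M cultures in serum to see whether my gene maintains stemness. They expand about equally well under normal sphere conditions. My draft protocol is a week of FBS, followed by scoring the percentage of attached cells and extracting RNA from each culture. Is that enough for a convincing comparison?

Make your endpoint the number of floating spheres at four to five weeks. Attachment at one week can be nearly complete in both groups even when the gene matters greatly. The groups may diverge only after a long wave of death, when surviving controls start forming spheres again.

Use serum-naive cells at one million per T25, in DMEM/F-12 containing 10% FBS but no B27 or growth factors. Refresh half the medium twice a week, retaining anything afloat, and leave the cultures unpassaged. In each of three independent repeats, sample ten random fields and calculate mean count × (flask area/field area). Carry stem medium cultures alongside, since a generally sick knockout would also lack spheres.

Change the RNA plan too. Take baseline and day 3 samples, then collect the floating and adherent populations individually at week 10. Adherent controls can stop expressing your gene, so a combined lysate can bury the effect.

Support for this comes from a small range of lines. A control pilot will show whether yours regrows spheres, and when.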